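Someone studying sex reversal in fetal mouse gonads would naturally assume that cells with Foxl2 but no Sox9 are ovarian granulosa cells. Yet a separate population, the supporting-like cells, can expand and meet that description too, inflating the count. In general, an identifying rule excludes only the alternatives it was tested against.

**Exercise**

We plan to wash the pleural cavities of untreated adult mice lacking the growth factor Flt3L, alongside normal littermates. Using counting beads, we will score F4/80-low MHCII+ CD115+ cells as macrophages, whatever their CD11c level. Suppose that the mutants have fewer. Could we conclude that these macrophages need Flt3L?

**Solution**

One rule again defines the count, and anything else satisfying it will be included. CD115 corresponds to Foxl2, and conventional dendritic cells, which need Flt3L, are the possible intruders. Their loss could masquerade as a macrophage defect, so the conclusion would be premature.

In the resting peritoneum, CD115+ CD11c+ cells comprise both macrophages and apparent dendritic cells. Intracellular RELMα separates them, whereas CD64 and CD206 do not. For the pleura, this is a suspicion to test. Fix, permeabilise and stain for RELMα, provisionally calling positive cells in that subset macrophages and negative ones dendritic cells. Compare both fractions between genotypes, and add CCR2-deficient mice. If the split transfers, negative cells should depend on Flt3L and positive cells on CCR2.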